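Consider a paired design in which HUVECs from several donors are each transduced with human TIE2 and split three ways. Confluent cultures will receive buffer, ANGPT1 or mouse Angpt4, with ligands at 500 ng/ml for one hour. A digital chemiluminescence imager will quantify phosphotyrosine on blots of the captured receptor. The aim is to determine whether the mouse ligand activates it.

Lysis mixes all receptors, so overall phosphorylation equals fJ + (1 − f)R. Here f is the junctional share of TIE2, and J and R are phosphorylation per receptor at junctions and elsewhere. A low total therefore cannot exclude a rise in J. Mouse Angpt4 does raise J while blotting weakly, though dilution is only one candidate explanation.

Estimate J directly as confocal phospho-Tyr992 staining divided by total TIE2 staining, over a few hundred randomly sampled junctions per condition across repeats. If Angpt4 and ANGPT1 both exceed buffer, conclude that Angpt4 is active.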